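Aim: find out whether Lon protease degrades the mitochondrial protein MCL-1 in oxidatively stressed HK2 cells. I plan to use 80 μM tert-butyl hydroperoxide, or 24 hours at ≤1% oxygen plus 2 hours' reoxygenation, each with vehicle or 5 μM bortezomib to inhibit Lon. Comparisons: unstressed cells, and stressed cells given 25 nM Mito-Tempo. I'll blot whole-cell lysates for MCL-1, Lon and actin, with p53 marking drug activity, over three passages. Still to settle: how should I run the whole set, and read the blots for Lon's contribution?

Bortezomib can inhibit Lon at micromolar concentrations, but it inhibits the proteasome at nanomolar ones. That matters greatly here, because MCL-1 is a short-lived proteasome substrate located mostly on the outer mitochondrial membrane, whereas Lon is in the matrix. At 5 μM, MCL-1 will probably accumulate whether or not Lon touches it. Increased p53 reports proteasome inhibition, and Mito-Tempo rescue implicates mitochondrial oxidants without identifying a protease.

Prolonged bortezomib exposure, particularly for 26 hours, could also trigger apoptosis and caspase cleavage of MCL-1, making even an absent rise ambiguous.

The planned blots therefore cannot establish Lon's contribution. Run unstressed cells and both stresses with control or LONP1 siRNA, adding rescue with resistant wild-type or protease-dead Lon. Keep the Mito-Tempo arms, and compare short bortezomib treatments with a Lon-sparing proteasome inhibitor, such as low-dose epoxomicin. Measure MCL-1 decay by a short cycloheximide chase, monitor cleaved PARP, and use protease protection of isolated mitochondria and mitoplasts to distinguish the smaller matrix form. Lon is implicated if its depletion slows MCL-1 loss under stress and only active Lon restores it. Stabilisation by both drugs with no knockdown effect, the likelier result for total MCL-1, indicates proteasomal turnover.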